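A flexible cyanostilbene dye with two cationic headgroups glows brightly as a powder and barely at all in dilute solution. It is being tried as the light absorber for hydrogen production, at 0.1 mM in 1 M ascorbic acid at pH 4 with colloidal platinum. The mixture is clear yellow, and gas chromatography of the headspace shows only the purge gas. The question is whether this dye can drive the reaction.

Hydrogen requires excited states that last, which here requires aggregation to restrict molecular motion. Aggregation depends on anions pairing with the headgroups, so their identity can outweigh ionic strength. Molar ascorbate can dissolve the dye, and the blank therefore settles nothing.

Titrate charge-diffuse iodide into this medium until fluorescence levels off, trying around 25 mM sodium iodide. Confirm particles microscopically, then irradiate beside a vial given water instead. Platinum still works. Use quickly formed aggregates, since annealing can cost roughly tenfold. These figures come from one dye family, so check yours.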